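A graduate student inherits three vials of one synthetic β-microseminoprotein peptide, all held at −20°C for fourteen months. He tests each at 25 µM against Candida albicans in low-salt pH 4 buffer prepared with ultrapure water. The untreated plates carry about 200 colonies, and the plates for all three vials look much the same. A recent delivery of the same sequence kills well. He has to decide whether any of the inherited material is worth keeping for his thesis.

**1. Do these plates show that the old peptide is ruined?**

No. They show only that it does not kill as stored. Small amounts of calcium bind this peptide and inhibit it, and although more is needed at pH 4 than at neutral pH, acid does not guarantee protection. Nor does clean buffer strip off calcium that is already attached. Frozen stocks can regain activity when EDTA is added, so his plates cannot distinguish masked peptide from damaged peptide. Trace calcium is the likely explanation for such losses, though it has not been directly established.

**2. What experiment should he run next?**

The essential step is to premix each old stock with equimolar EDTA, giving 25 µM of each in the assay, and compare it with 25 µM EDTA alone. That control is necessary because chelators can inhibit yeast. He should also run peptide alone, buffer alone, and the recent delivery with EDTA. All tubes are replicated, matched for volume and pH, and given about 10,000 cells. After four hours at 37°C, he plates them.

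Percent killing is 100 × (1 − treated colonies / control colonies). Tubes containing EDTA take the EDTA-only count as their denominator, and the others take the buffer count. The recent delivery sets the standard for passing.

**3. How should he act on the outcome?**

A vial that passes with EDTA is kept and labeled accordingly, though it remains unsuitable for chelator-free work. He can test the explanation by adding 0.5 mM calcium chloride to one rescued mixture and 0.5 mM magnesium chloride to another. Killing should disappear only with calcium.

A vial that fails gets another attempt with 50 µM EDTA, against a 50 µM control. Recovery is not guaranteed, since chelation cannot mend degraded material. He should discard it only after repeated failures in runs where the positive control works and EDTA alone is harmless.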